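Can a control pass when the thing it checks is damaged? Immunologists check antigen display by giving dendritic cells ready-made peptide and measuring the T cell response. Chloroquine can reduce the number of display molecules while this control stays normal, probably because plentiful peptide stimulates the T cells fully anyway. Any response with capacity to spare can conceal a partial loss.

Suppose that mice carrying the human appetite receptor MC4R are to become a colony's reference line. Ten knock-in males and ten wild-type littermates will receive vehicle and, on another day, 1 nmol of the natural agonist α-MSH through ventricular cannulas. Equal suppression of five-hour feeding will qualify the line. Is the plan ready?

Here too, normality rests on one abundant stimulus, which lets a weakened component deliver a full output. The α-MSH corresponds to the peptide, MC4R to the display molecules, and feeding to the T cell response. An impaired line could therefore qualify.

Even the natural agonist hides human MC4R's reduced sensitivity: the genotypes separate at about 40 pmol but look alike at about 200 pmol. Revise the plan by piloting three- to fivefold steps in wild-type littermates. Pair the lowest reliable dose with five times as much, starting from vehicle, 40 and 200 pmol in 2 µL. Test the genotype-by-dose interaction, and read a deficit confined to the low dose as reduced sensitivity.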